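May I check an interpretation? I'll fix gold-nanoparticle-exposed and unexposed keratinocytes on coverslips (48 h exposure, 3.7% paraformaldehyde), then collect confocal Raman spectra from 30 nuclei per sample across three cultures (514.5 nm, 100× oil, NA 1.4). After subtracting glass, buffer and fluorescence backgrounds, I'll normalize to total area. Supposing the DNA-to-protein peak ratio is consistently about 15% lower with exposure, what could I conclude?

Over the 48 hours, a keratinocyte takes gold into endosomes and gathers it near the nucleus, which the particles generally do not enter. It may meanwhile slow its cycle, change its nuclear volume or adjust its protein content. Fixation then stops those responses within minutes and retains most DNA and protein, with similar handling effects in both groups.

Under the laser, membranes above and below the nucleus contribute some lipid signal. However, they are nanometres thick, while your confocal depth is roughly a micrometre within a nucleus a few micrometres thick. To lower the ratio by 15%, extra lipid would have to raise the apparent protein band by about 18% in exposed cells alone. That is unlikely with central focusing, especially if you use phenylalanine near 1003 cm⁻¹.

Gold also absorbs at 514.5 nm and could heat or enhance its immediate surroundings. But it should mostly lie outside the focus, and the fixed cell cannot mount a stress response. Hitting a cluster would tend to give occasional intense or burnt spectra, rather than a consistent modest shift. Area normalization cancels out of the ratio.

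You could reasonably conclude that exposure lowers the nucleic acid signal relative to protein in the sampled nuclear volume by about 15%. The ratio alone does not establish DNA loss or damage, since looser chromatin, altered cell-cycle distribution, less RNA or more protein could each produce it. DNA staining with nuclear size measurements, plus γH2AX if you suspect damage, would help distinguish these.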